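A microscopist naturally assumes that a receptor seldom seen in a compartment seldom goes there. But the IL-10 receptor, barely visible in vesicles marked by the autophagy protein LC3, shows up there readily once a drug slows trafficking and breakdown. It probably just passes through quickly. Occupancy, you see, combines arrival with length of stay, and one photograph can't separate them.

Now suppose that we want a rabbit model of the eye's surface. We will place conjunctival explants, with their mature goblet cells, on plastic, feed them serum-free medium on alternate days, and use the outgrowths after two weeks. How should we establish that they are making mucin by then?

For the receptor, substitute mucin, and for the vesicle, a storage granule. A short stay can conceal heavy traffic, but a long one could conceal that traffic has stopped. We might adopt a model that makes nothing, and a single photograph would still show mucin even if we blocked exit.

Human outgrowths grown this way can stain and secrete after MUC5AC transcripts become undetectable and full-size protein all but vanishes, possibly because stores remain. In rabbit, that is a suspicion, so let's test it. Keep fresh epithelium from each animal, and harvest outgrowths on days 7 and 14. With assays validated for rabbit, follow MUC5AC mRNA, high-molecular-weight protein, and mucin in both cells and medium. A productive culture should retain clear transcript and large protein relative to fresh cells, and sustain all four measures through the second week.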